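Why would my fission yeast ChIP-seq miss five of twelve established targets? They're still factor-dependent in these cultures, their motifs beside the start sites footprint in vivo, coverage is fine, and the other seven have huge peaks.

My best bet is that your factor is bound at those five but the ChIP can't recover it. The footprints and factor dependence argue for occupancy, and seven huge peaks show that the basic protocol works. Even good ChIP can miss functional sites beside start sites, possibly because the initiation machinery obstructs crosslinking or antibodies. That applies to budding yeast Hap2/3/5 but is uncertain for your factor, so check whether the five motifs sit closer to their start sites than the other seven.

A partner or a different complex could also hide the epitope. To address masking, tag the other end with a flexible linker, checking that the protein still functions, or use a polyclonal against another region. Look for something the five share, such as a neighbouring motif or a known cofactor.

Crosslinking may also be poor at those promoters. Formaldehyde captures short-lived or unfavourably arranged contacts badly, even when they leave a footprint. Try 1.5 to 2 mM EGS or DSG for 30 minutes before 1% formaldehyde for 15 minutes, washing the cells into PBS first because amines in the medium consume the crosslinker.

The other possibility is that another protein makes the footprints, perhaps a relative that recognises the same motif and is itself controlled by your factor. Footprinting after deletion or depletion helps here. A persistent footprint points to another occupant, whereas loss within minutes of rapid depletion supports direct binding.

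Before growing anything, inspect the five in unfiltered IP and input tracks, and in any other good ChIP dataset for your factor. Small summits over the motifs would mean that thresholds or filtering lost them, and with a genome this compact it is also easy to assign a peak to the wrong neighbour. If they are flat, run ChIP-qPCR comparing your present and alternative epitopes, each with single and dual crosslinking. Include all five, two positives, a negative region and an untagged control. Rescue by the new epitope indicates masking, while rescue by dual fixation indicates a capture problem.

Failure of both still wouldn't exclude binding. In that case, use ChEC-seq with a free MNase control, or UV footprinting against naked DNA and a deletion strain if the motif has adjacent pyrimidines, since neither needs antibody or crosslinking. Mutating the motif at one or two endogenous promoters will also show whether the site drives expression. Meanwhile, keep all five on your target list.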